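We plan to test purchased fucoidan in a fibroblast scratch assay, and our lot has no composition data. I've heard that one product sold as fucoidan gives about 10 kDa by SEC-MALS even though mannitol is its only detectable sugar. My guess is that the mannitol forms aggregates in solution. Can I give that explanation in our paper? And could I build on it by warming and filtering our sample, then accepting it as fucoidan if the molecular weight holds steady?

No on both counts. The effect itself is real: that ApexBio powder appears about fifty times larger than mannitol's 182 Da and shows carbohydrate infrared bands, while having no detectable fucose or uronic acids and almost no sulfur. Mannitol explains the bands. Aggregation is an unproven explanation for the size, so your paper should say that the cause is undetermined.

Your proposed test depends on that guess, and it would fall short even if the guess were right. A size that survives warming and filtering tells you nothing about which sugars are present. A glucose-rich product can have a perfectly typical molecular weight with less than a tenth of its sugars as fucose.

Spend the effort on composition, before any cells are treated.

1. Put some dry powder on an ATR-FTIR instrument. Inspect 1210–1260 cm⁻¹ for sulfate and the region near 1620 cm⁻¹ for uronic acids, both missing from the mannitol product. Withdraw the lot if it has no sulfate band. A visible band only qualifies it for the next steps.

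2. Treat 10 mg with 2 M trifluoroacetic acid for 2 hours at 120 °C. Dry and redissolve the hydrolysate, then analyze it by HPAEC-PAD against sugar standards that include mannitol.

3. Determine carbon and sulfur by combustion, turning to ICP-OES for very low sulfur. Calculate 2.25 × (%S/%C) to estimate sulfates per sugar. This assumes six carbons per residue and no sulfur other than bound sulfate.

4. Compare your values with those expected of fucose-rich Undaria pinnatifida or Laminaria japonica products, which have around 40% fucose among detected sugars and close to one sulfate per sugar. One sulfate per ten sugars is the level of glucose-rich material.

If your lot has fucose as a major sugar and substantial sulfate, report its SEC-MALS value as its size and run the scratch assay to learn whether it is active. If it fails, replace it, however steady its molecular weight.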